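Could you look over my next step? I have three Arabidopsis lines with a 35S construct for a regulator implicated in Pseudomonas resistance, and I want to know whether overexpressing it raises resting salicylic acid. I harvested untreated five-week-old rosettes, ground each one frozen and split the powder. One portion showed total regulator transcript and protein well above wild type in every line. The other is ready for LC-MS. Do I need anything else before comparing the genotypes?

Run the LC-MS as planned, and use the expression data you already have. They come from the very powder in which you will measure the hormone.

I would ask for more if you were measuring a response in Pseudomonas-infiltrated leaves. There, 35S output can go down, stay put or go up over about a day, and the native gene may be induced enough to remove the difference in transcript. Nobody knows why labs get different answers, so in that setting you would check your lines against infected wild type at each sampling time. Your rosettes were untreated and your question concerns the resting state, so there is no infection to shift the comparison.

Weigh the powder while it is frozen, add a labelled internal standard and extract all genotypes together. Randomise the injection order, and express salicylic acid per gram of fresh weight. Compare each line with wild type, treating individual plants as replicates. If the independent lines agree, report the result as the effect of overexpression on resting salicylic acid in rosettes of that age.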